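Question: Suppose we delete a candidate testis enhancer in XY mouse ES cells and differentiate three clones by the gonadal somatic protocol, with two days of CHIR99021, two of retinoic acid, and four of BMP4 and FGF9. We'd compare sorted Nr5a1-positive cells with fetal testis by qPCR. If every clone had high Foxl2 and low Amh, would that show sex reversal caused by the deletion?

Best answer: Your test cells and your reference have different signalling histories. Whenever preparation includes a fate-directing treatment, its aftermath can be mistaken for a mutant phenotype.

Only your clones receive CHIR99021, whose WNT activation possibly feminizes cells well after removal. Whatever the mechanism, unedited XY cells give that same profile, so you could credit an irrelevant enhancer with sex reversal.

Compare the clones with their parent line under conditions that permit the male fate. After the normal first four days, add 20 μM IWR1 to inhibit WNT, keeping BMP4 at 20 ng/mL and FGF9 at 2 ng/mL, preferably in 10% KSR. BMP's ovarian reputation is no reason to withdraw it here. By day 8 the parent should gain Amh and Dhh and lose Foxl2, and only then would failure in the clones implicate your deletion.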